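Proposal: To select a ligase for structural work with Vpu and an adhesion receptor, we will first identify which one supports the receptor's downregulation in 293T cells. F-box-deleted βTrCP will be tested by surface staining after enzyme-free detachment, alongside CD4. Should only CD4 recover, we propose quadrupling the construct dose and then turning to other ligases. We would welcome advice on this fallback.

Review: Readers may fear that harvesting will clip the receptor's epitope, but enzyme-free detachment answers that. I am more troubled by the assumption that a blocker proven on one target must work on another if enough is supplied. Interference can differ in kind between substrates, and then adding more does not make a negative result informative. Here, an unresponsive receptor could send the purification effort after the wrong complex, with CD4 lending false confidence.

F-box-deleted βTrCP can fail over the entire tested dose range on a target that does require βTrCP. It may stop proteasomal degradation while allowing lysosomal routing, or its side effects may distort the assay. Neither explanation is established.

I would replace the dose increase with MLN4924 and dominant-negative Cullin1, since relief by both would point to an SCF complex. Follow with a CRISPR knockout of both βTrCP genes, verified at every allele, and stable lines expressing one paralog each. This also informs which protein to purify: although the two are redundant for NF-κB substrates, Vpu works mainly through βTrCP2.

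In each line, measure fold downregulation against that line's own Vpu-free baseline, for both wild type and the ligase-binding serine mutant. Their difference should be lost with the ligase and regained with it, unless the mutant's impaired AP-1/AP-2 binding also matters for this receptor. Keep βTrCP on the purification list unless downregulation persists in the double knockout while CD4 is rescued.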